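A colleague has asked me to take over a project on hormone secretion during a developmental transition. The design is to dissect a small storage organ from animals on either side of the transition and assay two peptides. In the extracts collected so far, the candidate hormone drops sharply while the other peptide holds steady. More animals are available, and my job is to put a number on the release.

Each value arises from two things: what the animal stored and what the dissector retrieved. If the hormone occupies a small region that breaks off more often at one stage, poor retrieval will resemble secretion. In crab pericardial organs around the molt, losing the bars rich in ecdysis-triggering hormone can feign about 95% depletion, while widespread crustacean cardioactive peptide changes little. My steady peptide therefore vouches for recovery only if it lies where the hormone does.

I will start with double-labeled whole mounts. Above all, I will check hormone-rich regions before extracting new organs, exclude by anatomy only, and record losses by stage. I will also trim some organs within one stage. If they fall as far below whole ones as our later samples did, the existing data cannot show depletion.

Next come intact organs tightly bracketing the transition, staining for emptied terminals, and timed blood samples with HPLC confirmation. Until then, I can offer only amounts recovered per organ, with a warning that uneven tissue loss might explain them.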